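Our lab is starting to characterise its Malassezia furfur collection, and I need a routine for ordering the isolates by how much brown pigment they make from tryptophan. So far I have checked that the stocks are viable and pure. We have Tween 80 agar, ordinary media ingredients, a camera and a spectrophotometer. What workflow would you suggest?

Build the screen around a defined carbon and sulfate supply, with tryptophan providing the nitrogen. Tween 80 agar alone can push good producers to the bottom of your list at doses up to 0.5 mg/ml, because strains respond differently to the nutrients it offers.

Per litre, combine 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20, 4 g ox bile and 20 g agar. Omit peptone and ammonium.

Grow each isolate at 30 °C with 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan, alongside sterile plates. Take pictures on days 4 and 8, and order the isolates by unsaturated colony and agar colour relative to their tryptophan-free controls.

Give the palest a second chance on peptone-free mDixon for roughly ten days. Neither base is proven better, and disagreement reveals medium dependence.

Finally, grow your extremes in liquid for a week, normalise blank-subtracted supernatant OD400 to culture OD600, and arrange LC-MS of cultures with and without tryptophan before calling any isolate a low indole producer.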